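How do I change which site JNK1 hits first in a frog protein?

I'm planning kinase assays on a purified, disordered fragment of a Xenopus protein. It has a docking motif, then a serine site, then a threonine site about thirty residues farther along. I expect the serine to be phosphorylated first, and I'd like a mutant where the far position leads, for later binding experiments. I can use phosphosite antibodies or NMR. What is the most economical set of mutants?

Most people would first move the docking motif nearer the slow site, expecting tethering to favour it. That works on the logic of ERK2 and Elk-1, where position governs the rates. With JNK1 and purified human c-JUN, however, the slow sites stay slow, because local sequence outweighs distance.

The next temptation is to exchange just the serine and threonine. In c-JUN that changes the rates substantially but gives a mixed order, with a threonine fastest. JNK1 does appear to like serine better, but the flanking residues probably contribute too.

Whether your frog protein follows c-JUN is an open question, and different labs reach different conclusions about sequence and position. One extra construct lets you find out.

1. Define two non-overlapping segments of similar length, each containing an acceptor, its following proline and several residues on either side.
2. Make a construct in which these segments change places. Leave the docking motif alone and keep both sites C-terminal to it. Sites N-terminal to the motif are strongly suppressed in c-JUN, so crossing it could confound the comparison.
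3. Purify this construct and the original in the same way.
4. Establish the readout on both. For NMR, assign the peaks in each. For antibodies, check specificity with unphosphorylated protein and acceptor-to-alanine controls, since new junctions can alter recognition.
5. Run parallel reactions with the same kinase batch, concentrations and temperature. Sample from well before the fast site saturates until the slow one levels off.
6. Convert the signals to fractional occupancy and compare the times to half occupancy. A single late sample can hide the order.

If the serine segment wins from the far position, you already have your mutant, and further designs should move whole segments. If the near position wins regardless of its contents, tune the spacing. If the gap merely closes, vary both.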